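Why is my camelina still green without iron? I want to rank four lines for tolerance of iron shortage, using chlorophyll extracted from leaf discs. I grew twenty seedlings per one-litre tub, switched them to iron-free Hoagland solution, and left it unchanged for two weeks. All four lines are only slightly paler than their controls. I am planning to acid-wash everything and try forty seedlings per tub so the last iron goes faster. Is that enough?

Try fewer seedlings first. In hydroponic Arabidopsis, crowding weakens chlorosis. Iron starvation induces IRT1, which also carries manganese and zinc, and NRAMP1, which carries manganese. The accumulating metals appear to worsen yellowing, so plants sharing a small supply stay greener. Camelina is a close relative, but the evidence is limited even in Arabidopsis, so treat this as something to test. I would not extend it to soil or grasses.

1. Work out each metal's supply per plant: concentration × solution volume ÷ number of plants. Your seedlings have 50 ml each, and your plan would halve that.
2. Pilot several densities, such as 50, 100 and 400 ml per plant, and choose by measured chlorophyll. Arabidopsis shows clear symptoms at 100 ml and stronger ones at 400 ml. Whether more helps is unknown. Replicate with extra tubs.
3. Remove only iron. Manganese and zinc should stay at normal Hoagland strength, since lowering both eases yellowing.
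4. Don't skip solution changes just to exhaust iron, because those metals may run down as well. The effect of renewal is untested, so use one schedule throughout.
5. Supply enough sulphate. Sulphur shortage can damp the iron-uptake response and chlorosis, although this varies among species.
6. Give all four lines and their iron-fed controls the same volume per plant. Otherwise a crowded line could pass for a tolerant one.
7. Punch discs from young leaves that formed during treatment and extract them in pure acetone in the dark. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance at the stated wavelength in nanometres. Multiply by extract volume in ml and divide by total disc area.

If symptoms remain faint, recheck density and measure leaf manganese, zinc and iron before hunting for contamination. Greener leaves do not necessarily hold more iron.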